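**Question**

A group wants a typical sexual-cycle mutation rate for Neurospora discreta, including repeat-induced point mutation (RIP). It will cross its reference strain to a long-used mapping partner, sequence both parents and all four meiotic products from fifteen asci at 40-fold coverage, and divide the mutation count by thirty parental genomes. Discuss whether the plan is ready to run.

**Model answer**

Pooling treats two convenient stocks as normal for a process checked in neither. Established stocks can carry defects unrelated to their usual job, which then get read as the biology under study. In nematodes, for example, two copies of a transgene used to stimulate egg-laying neurons sometimes deform those neurons, for unknown reasons, and could mimic a signalling defect.

Here, a parent unable to perform RIP could roughly halve the estimate, while its partner's abundant mutations made the cross look ordinary. This is only a possibility in N. discreta, but N. crassa provides a precedent. Its Mauriceville mapping strain is largely RIP-deficient, gaining about 5 mutations per cycle against about 135 in proficient strains, with no rescue by a proficient mate.

The analysis therefore needs revising. Check the RIP gene rid in both parents, assign mutations to each using flanking polymorphisms, and divide each detection-corrected count by fifteen. Average only if both genomes show clustered C-to-T or G-to-A changes in repeats. Otherwise, list the deficient rate separately and base the typical rate on proficient genomes from several crosses.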